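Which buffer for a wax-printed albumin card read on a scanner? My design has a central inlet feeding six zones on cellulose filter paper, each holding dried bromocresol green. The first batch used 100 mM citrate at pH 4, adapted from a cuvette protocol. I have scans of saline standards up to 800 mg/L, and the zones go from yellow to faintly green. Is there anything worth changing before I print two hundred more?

Change both pH and strength. Cuvette conditions can be too acidic for dye dried on paper, where one unit higher may double or triple the slope. Strong buffer can also flatten or bend this dye's response. Try 2.5 mM bromocresol green in 10 mM citrate at pH 5, alongside pH 4 and 6. Scan triplicate calibrations after 15 minutes and compare red-channel slope, linear range and detection limit, whatever the blank's colour. Then tune citrate strength using spiked real samples. The evidence is thin and comes from backlit paper, so confirm the gain on your scanner.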